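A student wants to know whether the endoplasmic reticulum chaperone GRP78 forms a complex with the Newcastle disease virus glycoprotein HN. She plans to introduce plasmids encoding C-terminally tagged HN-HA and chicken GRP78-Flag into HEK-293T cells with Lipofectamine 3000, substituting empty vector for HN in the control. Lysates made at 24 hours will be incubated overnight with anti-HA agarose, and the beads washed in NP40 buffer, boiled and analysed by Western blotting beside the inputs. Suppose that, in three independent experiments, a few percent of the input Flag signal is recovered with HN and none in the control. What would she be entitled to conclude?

Your empty-vector control shows that GRP78-Flag doesn't simply stick to the beads or antibody, provided its input is similar in both lanes. Recovering a few percent is also reasonable, because the tagged chaperone competes with endogenous GRP78 and is shared among many clients.

I would first ask whether overexpression or the tag could create the association. Native GRP78 is already present in the ER at very roughly hundreds of micromolar, while its affinities for exposed client segments are typically in the micromolar to tens of micromolar range. Adding a fewfold more is therefore unlikely to create binding from nothing. A C-terminal Flag can mask the KDEL retrieval signal, but the protein still enters the ER, where the HN ectodomain folds, and its binding pocket is unchanged. Heavy HN expression could increase the incompletely folded pool, so the amount recovered may exceed that in an infection.

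Next I would consider the overnight incubation. Lysis dilutes the ER contents roughly a thousandfold, and ATP runs down, favouring the state in which GRP78 releases clients slowly. Sixteen hours still allows some release and rebinding, so the percentage isn't a measure of occupancy in cells. However, the proteins shared a compartment at far higher concentrations before lysis, making an association that arises only in the tube the less likely explanation. Mixing separately transfected lysates would test that if needed.

She can conclude that tagged chicken GRP78 reproducibly co-immunoprecipitates with HN, supporting a complex between them when they are coexpressed in HEK-293T cells. The likeliest explanation is ordinary chaperone binding to folding HN. The experiment doesn't establish direct contact, selectivity for HN over other glycoproteins, or a role in infection. Pulling down endogenous GRP78 with HN from infected chicken cells would extend the finding to natural levels.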